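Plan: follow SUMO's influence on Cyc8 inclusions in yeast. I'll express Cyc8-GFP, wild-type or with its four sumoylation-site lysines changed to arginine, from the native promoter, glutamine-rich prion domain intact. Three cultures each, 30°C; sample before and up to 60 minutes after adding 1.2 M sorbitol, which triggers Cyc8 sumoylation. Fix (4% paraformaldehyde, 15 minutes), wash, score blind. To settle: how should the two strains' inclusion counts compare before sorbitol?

Before sorbitol, the counts should be about the same and close to zero. Both strains should show mostly diffuse nuclear Cyc8-GFP, with at most an occasional focus.

The sumoylation of interest is triggered by stress. In unstressed cells, only a small fraction of wild-type Cyc8 should carry SUMO, so removing the acceptor sites changes little about the state of most molecules. The glutamine-rich domain makes assembly possible, but it is identical in both strains, and native-promoter expression avoids the overproduction that tends to drive such domains into aggregates. Growth at 30°C adds no heat stress.

Could the four substitutions make Cyc8 form inclusions in their own right? They would have to destabilise its fold or appreciably increase its self-association. Lysine to arginine keeps the positive charge, and SUMO acceptor lysines are exposed, usually in flexible regions where the swap is well tolerated. Arginine is somewhat stickier than lysine in condensates, but these are four residues out of nearly a thousand, roughly 0.4% of the protein, and they add nothing to the glutamine tracts. That is unlikely to push a soluble protein at its normal concentration into visible inclusions, so I have no good reason to expect a raised mutant baseline.

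Fixation, washing and the GFP tag are shared, and scoring is blind. I'll record the fraction of cells with inclusions and the number per cell, using one threshold throughout and treating each culture as a replicate. Any difference at time zero should be comparable to the scatter among cultures.

The place to look for SUMO's influence is after sorbitol, when wild-type Cyc8 becomes strongly modified and the mutant largely cannot. If SUMO limits inclusions or helps dissolve them, the mutant's will be more numerous or last longer, starting from the same low baseline.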